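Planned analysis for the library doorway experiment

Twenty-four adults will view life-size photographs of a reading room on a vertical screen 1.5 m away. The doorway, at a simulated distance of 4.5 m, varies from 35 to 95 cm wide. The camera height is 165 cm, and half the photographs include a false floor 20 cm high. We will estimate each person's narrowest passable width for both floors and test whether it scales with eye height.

Simply dividing by 165 and 145 cm could falsely suggest that scaling fails, because perceived eye level can lie away from the vanishing point and rise with the floor. Each participant will therefore finish by positioning a line at apparent eye level eight times per floor, from the same viewpoint. The mean line's on-screen height above that doorway's base, multiplied by 4.5/1.5, gives subjective eye height. Since subjective scaling is still a hypothesis, we will report width relative to both subjective and geometric heights, with confidence intervals for within-person changes.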